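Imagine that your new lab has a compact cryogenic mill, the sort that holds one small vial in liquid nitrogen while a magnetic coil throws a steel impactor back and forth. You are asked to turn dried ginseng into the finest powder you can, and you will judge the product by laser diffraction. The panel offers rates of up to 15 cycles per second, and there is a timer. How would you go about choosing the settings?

You'll be tempted to go flat out and vary the timer. But in a larger relative, the SPEX 6875D, ginseng ends up about twice as coarse at 15 cycles per second as at 10, and extra time doesn't close the gap. Your mill's best rate may differ, so find it first. Grind equal loads at 8, 10, 12 and 15 for four 3-minute cycles, twice each, in shuffled order. Take the finest rate if it beats your usual one by more than the scatter between repeats, and otherwise stay put. Then find the shortest time at which size levels off.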